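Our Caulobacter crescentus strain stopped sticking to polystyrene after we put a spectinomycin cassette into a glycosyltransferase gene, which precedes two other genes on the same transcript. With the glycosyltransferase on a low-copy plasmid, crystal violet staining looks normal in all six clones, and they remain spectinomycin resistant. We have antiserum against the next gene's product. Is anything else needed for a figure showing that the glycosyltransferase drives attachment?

Use that antiserum on the cultures you stain, comparing all six clones with wild type, mutant and empty vector. Replicating plasmids can restore downstream expression, apparently by crossing into the chromosome, though the evidence is sparse. A single crossover preserves resistance, and even independent clones could all share it.

Also amplify vector-chromosome junctions to detect integration, and amplify from outside the cloned fragment to detect repair. Attachment with the downstream genes still off shows that the glycosyltransferase suffices. If the neighboring protein reappears, your figure cannot yet distinguish among the three genes.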